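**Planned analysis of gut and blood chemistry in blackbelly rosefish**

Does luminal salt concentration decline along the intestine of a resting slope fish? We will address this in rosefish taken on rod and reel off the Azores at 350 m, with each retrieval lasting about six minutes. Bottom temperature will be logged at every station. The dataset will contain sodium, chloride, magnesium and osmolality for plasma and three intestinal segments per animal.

The primary analysis will use recovered animals, because seawater probably enters the gut during reeling. By raising anterior salt and lowering magnesium, it can produce the very decline we are testing for.

Most rosefish will go immediately into quiet, aerated tanks at the logged temperature. Since the time needed is uncertain, sampling on days 12, 24 and 45 will check that values have stabilised. Each date will follow four days without feeding or handling. A smaller group, dissected on landing, will represent the capture-affected state. All fish will be bled and euthanised, their gut contents logged, and each segment's fluid cleared of solids by one protocol.

We will fit group, segment and group-by-segment terms with a random intercept for each fish. Only a decline present after recovery will count as a resting gradient. Anterior fluid that is sodium-rich, magnesium-poor and roughly 100 mOsm/kg above the animal's own plasma will be read as probable intrusion. Group differences will be interpreted cautiously, as pressure and feeding also change in captivity.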